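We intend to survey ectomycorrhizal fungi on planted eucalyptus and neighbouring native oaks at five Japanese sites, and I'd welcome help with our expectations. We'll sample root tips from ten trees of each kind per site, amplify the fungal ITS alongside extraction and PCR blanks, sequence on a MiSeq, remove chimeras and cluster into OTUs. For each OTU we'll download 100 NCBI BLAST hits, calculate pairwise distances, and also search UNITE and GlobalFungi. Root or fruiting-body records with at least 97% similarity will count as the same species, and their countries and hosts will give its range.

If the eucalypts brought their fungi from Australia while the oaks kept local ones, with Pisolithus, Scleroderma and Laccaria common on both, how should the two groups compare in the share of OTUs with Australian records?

Your method gives each OTU the combined range of every qualifying record within 3% of its ITS sequence. An introduced fungus will score as Australian if it or a close relative has been sequenced there. A Japanese native will do so only if it is naturally widespread or has an Australian relative inside that threshold.

The shared genera raise the question of whether 97% similarity could merge the two sets of fungi. To erase the contrast, that would have to happen for most oak OTUs. The eucalypt-associated and northern lineages of Pisolithus generally differ by more than 3%, as do many Scleroderma species. Laccaria species can be closer, so some may be merged and given misleadingly broad ranges. However, you are counting OTUs, and oaks usually carry many across numerous genera. A few merged ones would narrow the gap without closing it, however common they are on the roots.

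**The eucalypts should therefore have a clearly higher share of OTUs with Australian records.** Their matches should often come from eucalypts in Australia and plantations elsewhere, while oak OTUs should mostly match Japanese or other Northern Hemisphere records from native hosts.

Expect less than 100% for eucalypts, because Australian fungi are incompletely sequenced, and somewhat above zero for oaks. Compare the shares within each of the five sites, and use the recorded hosts to support the geographical pattern.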